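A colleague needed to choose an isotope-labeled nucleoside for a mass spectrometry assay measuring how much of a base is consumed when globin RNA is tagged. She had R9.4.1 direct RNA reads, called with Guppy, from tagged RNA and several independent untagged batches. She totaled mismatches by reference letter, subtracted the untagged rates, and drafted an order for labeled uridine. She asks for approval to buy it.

Hold the order, because tagged cytidine could also have led you to uridine. In these reads, extra miscalls can collect at already unreliable U, and subtracting overall rates cannot undo that. Compute mismatches / (matches + mismatches) per position, subtract each position's untagged mean, and rank the well-covered sites. Find the base enriched in the highest 5% relative to the lowest 5% and the whole transcript, making sure untagged comparisons show no such pattern. This is only lightly validated, so check it on a known modified RNA, then buy the corresponding nucleoside.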